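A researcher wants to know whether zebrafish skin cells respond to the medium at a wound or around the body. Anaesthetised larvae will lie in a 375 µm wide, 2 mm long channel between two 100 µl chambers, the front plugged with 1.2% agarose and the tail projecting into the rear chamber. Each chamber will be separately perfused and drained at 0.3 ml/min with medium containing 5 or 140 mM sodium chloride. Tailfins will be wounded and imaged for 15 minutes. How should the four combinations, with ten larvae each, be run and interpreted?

The design depends on salt crossing the channel much more slowly than perfusion removes it. Each chamber turns over in 20 seconds. With a diffusion coefficient of roughly 0.0015 mm²/s, salt crosses 2 mm in about 20 minutes, so some will get through, but the amount is tiny. Even an empty channel of roughly 0.14 mm² exchanges only about 0.006 µl/min against 300 µl/min of perfusion, shifting the dilute chamber by around 0.003 mM.

Bulk leakage would have to reach about 2 µl/min to add even 1 mM. An intact agarose plug should pass far less with the drains level, and dye in one feed would reveal a failed seal.

The channel itself is unperfused, so in mixed conditions the enclosed trunk will see rear medium or intermediate concentrations. This limits what you can say about that stretch of skin, but the projecting fin and the front chamber remain independently controlled.

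Run the front/rear combinations 5/5, 5/140, 140/5 and 140/140 mM in interleaved order, with matched anaesthetic, pH and temperature. Perfuse for a fixed period before wounding, with five minutes being ample for the chambers and about 20 to 30 allowing the plug and channel to approach steady state. Keep the fin well clear of the channel mouth, record a baseline, wound under flow, and compare cell speed towards the wound per larva, testing front medium, rear medium and their interaction.

If cells respond locally, as I expect, both groups with 5 mM at the tail will migrate strongly and both with 140 mM weakly, regardless of the front medium. A response following the front chamber would indicate sensing elsewhere on the body, and an interaction would suggest both contribute. Describe a local result as dependence on the medium bathing the wounded tail, bearing in mind that these solutions differ in both salt and osmolarity.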